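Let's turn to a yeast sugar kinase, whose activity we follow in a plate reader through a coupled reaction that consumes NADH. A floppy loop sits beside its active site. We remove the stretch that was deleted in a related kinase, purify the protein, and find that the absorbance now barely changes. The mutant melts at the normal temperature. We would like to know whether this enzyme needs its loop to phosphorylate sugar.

Most of you would check substrate binding and then declare the loop essential. But binding can survive the loss of one hinge residue that positions the substrate, and our borrowed cut may include it. So find the substrate contacts near both endpoints in a bound structure. Build an interior deletion sparing them, the original deletion with only the suspect restored, and an intact enzyme with that suspect changed to alanine. Titrate each widely. If the first two work and the third falters, one residue explains the defect, and this reaction doesn't need the loop's body.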